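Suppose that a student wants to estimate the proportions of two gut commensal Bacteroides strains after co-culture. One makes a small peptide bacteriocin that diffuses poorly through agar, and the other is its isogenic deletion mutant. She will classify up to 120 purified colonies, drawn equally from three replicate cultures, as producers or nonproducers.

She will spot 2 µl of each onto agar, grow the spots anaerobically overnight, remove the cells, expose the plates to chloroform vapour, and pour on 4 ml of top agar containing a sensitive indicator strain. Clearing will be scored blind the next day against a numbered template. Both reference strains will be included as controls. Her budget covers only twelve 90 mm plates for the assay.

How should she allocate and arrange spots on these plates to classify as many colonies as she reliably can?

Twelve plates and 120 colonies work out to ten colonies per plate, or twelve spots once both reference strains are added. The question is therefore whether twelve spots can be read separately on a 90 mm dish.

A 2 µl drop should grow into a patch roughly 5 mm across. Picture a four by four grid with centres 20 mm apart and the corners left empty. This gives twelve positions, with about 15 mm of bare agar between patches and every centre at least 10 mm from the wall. Diffusion is unlikely to bridge that gap, but is it the only way the peptide can move? Material that enters agar poorly may remain on the surface, and she is about to pour 4 ml of liquid across that surface. The overlay could sweep it into streaks or detached patches, making a nonproducer look positive. No spacing is sure to prevent that, and a clean mutant control vouches only for its own position.

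She should therefore keep plates back for resolving doubtful calls. I would screen sixty colonies, twenty per culture, on six plates in this grid, mixing the cultures and including both references on each. She should mark the pouring direction and read the whole lawn, treating these calls as provisional. Any footprint touched by a streak or stray patch is unresolved, and detached clearing should not be credited to the nearest spot.

The other six plates are for retesting those colonies one per plate, with any spares used to screen more. Colonies still unresolved should be reported as a range on the producer proportion.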